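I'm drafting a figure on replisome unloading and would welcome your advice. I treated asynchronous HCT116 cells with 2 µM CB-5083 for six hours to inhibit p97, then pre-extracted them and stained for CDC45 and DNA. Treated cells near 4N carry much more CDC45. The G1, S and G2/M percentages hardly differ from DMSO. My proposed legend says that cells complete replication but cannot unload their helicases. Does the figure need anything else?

It needs evidence that the cells completed replication during treatment. Six hours of p97 inhibition appears to hold up every phase at once. If hardly any cells enter or leave a phase, its percentage stays put. Your bright cells near 4N might have been in late S since you added the drug, with CDC45 on stalled forks.

The key is to mark replicating cells before treatment and see how much DNA they gain. An EdU pulse at the end cannot tell you that distance.

1. Seed parallel dishes and label them with 10 µM EdU for 30 minutes. Harvest one to establish the starting position.
2. Wash the rest thoroughly, then add 2 µM CB-5083 or DMSO.
3. Collect both conditions at three hours, at six hours and when DMSO cells finish S phase, as judged from a pilot.
4. Detect EdU, and stain for DNA and phospho-histone H3.
5. Gate undivided EdU-positive cells and calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Make sure the DMSO value rises from roughly 0.5 towards 1, then compare the rise under drug. Count labelled cells reaching 4N or returning to G1 too.
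6. Compare mitotic fractions, and give separate dishes a final EdU pulse to measure synthesis. Expect the inhibitor to lower both.

Revisit your G2 gate if it uses CENPF or nuclear area, since p97 inhibition reduces both.

If treated cells keep up and synthesise DNA normally, excess CDC45 in G2 supports your legend. If they fall behind, write that the signal may include stalled as well as terminated replisomes. Matching DNA content will not separate them. Confirm the unloading claim by depleting LRR1 or UBXN7, looking for retention with EdU incorporation intact.

Arrest outside S phase is inferred from markers, and its extent may depend on line and dose, so let your own chase decide the wording.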